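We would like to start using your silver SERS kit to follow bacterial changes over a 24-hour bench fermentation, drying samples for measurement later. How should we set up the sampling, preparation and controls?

I would wash each sample immediately, mix it with silver and dry it straight away, keeping the timing identical throughout. Cells keep metabolising while wet, and their SERS spectra often largely reflect released purine metabolites, so handling can easily mimic a biological change. These are general starting conditions to check against the kit instructions.

1. Run a pilot first. Try cell to colloid volume ratios of 1:1, 1:5 and 1:10, then measure spots fresh and after your longest planned storage.

2. Use three independent cultures. Take 1 mL at 0, 2, 4, 6, 8, 12 and 24 hours, recording OD600 and pH. Staggered starts can cover the overnight gap.

3. Spin at about 5,000 g for 5 minutes and wash twice in cold pure water, since medium gives its own bands and salts aggregate silver. Resuspend to a common OD600, around 1, pooling more culture at early times.

4. Mix with colloid from one batch, wait a fixed 5 minutes, and dry three 2 µL spots on aluminium foil or aluminium-coated slides for a fixed time.

5. Store spots dark and sealed with desiccant. Aim to measure within a day or two, because silver tarnishes.

6. Include silver with water, uninoculated medium taken through the washes, and cell-free supernatant. Spot a reference such as 10 µM adenine at every time point to track storage and enhancement changes.

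7. Measure in random order, starting around 0.1 to 0.5 mW with a 20× or 50× objective for 1 to 5 seconds. Collect about 20 positions per spot. Growing humps near 1350 and 1590 cm⁻¹ mean burning, so lower the power.

8. Baseline correct, normalise and average per culture and time point before comparing with growth and pH. The cultures are your replicates. Drying appears to release what the cells held at harvest, so a normally secreted product, such as pyocyanin in Pseudomonas aeruginosa, can dominate despite washing and need not track its level in the broth. If your organism makes a pigment, run it as a standard. To check for release on drying, also measure the filtered last wash and the supernatant from an undried cell and colloid mixture, which should both lack the bands.

If the stored spots deteriorate, freeze washed pellets at −80 °C and prepare them together. Freezing can make cells leak, so treat every sample alike. Keeping spare pellets also lets you repeat a failed measurement.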